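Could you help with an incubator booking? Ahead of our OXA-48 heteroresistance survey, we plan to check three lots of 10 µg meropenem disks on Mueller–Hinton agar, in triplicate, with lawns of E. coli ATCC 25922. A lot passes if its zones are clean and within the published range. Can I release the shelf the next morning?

Accepting a clean zone after one night does call for a moment's thought, since an early deadline makes slow growth look like none. With OXA-48-like producers, a surviving minority can stay invisible at 20 hours and form colonies by 40, so their clear overnight zones are undetermined.

That error needs slow survivors to overlook, however. Your lawns are all the fully susceptible reference strain, which has no carbapenemase, and its published range is defined at the standard reading time. No producer is being scored in this run.

Book one night. Measure the zones at your standard's usual time, compare each lot with the range, and release the shelf.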